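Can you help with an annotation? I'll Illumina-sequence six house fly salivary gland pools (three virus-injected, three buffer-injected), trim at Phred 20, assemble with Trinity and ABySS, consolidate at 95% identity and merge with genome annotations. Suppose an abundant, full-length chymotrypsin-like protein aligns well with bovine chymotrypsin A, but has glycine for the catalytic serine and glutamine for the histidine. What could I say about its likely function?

It is most likely a catalytically inactive serine protease homologue, and I would annotate it as "chymotrypsin-like serine protease homologue, predicted non-catalytic".

In chymotrypsin numbering, Ser195 attacks the peptide bond, and His57 activates it by accepting its proton. Glycine has no hydroxyl group to make that attack, and glutamine cannot act as the base. Losing both should abolish conventional protease activity, even if the fold is preserved.

Could the substitutions simply be sequence errors? A Phred 20 base has a 1% chance of being wrong, but an abundant transcript will typically have hundreds or thousands of reads over each position. Random errors would not take over the consensus, least of all at precisely two catalytic codons. Misassembly is also a poor explanation for two specific replacements in an otherwise well-aligned, full-length protein. Inactive homologues are common in insects, so I would accept the sequence as real.

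Such proteins often work by binding other proteins. Some regulate protease cascades, including those that activate prophenoloxidase, while others contribute to recognition or adhesion. A signal peptide would support secretion, possibly into saliva, and an N-terminal clip domain would favour a role in immune regulation. A consistent difference between your virus-injected and buffer-injected pools would link it to the response to infection. For now, a binding or regulatory role is a reasonable hypothesis, with its partner unknown.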